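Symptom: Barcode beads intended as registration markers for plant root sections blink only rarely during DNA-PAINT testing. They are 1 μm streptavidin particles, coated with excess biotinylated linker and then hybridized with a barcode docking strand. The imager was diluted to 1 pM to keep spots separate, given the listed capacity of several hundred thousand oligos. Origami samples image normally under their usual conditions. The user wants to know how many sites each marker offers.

Likely cause: The dilution assumes sites that imagers may never find. This coating route can leave only hundreds accessible per bead, around a thousand times below the listed capacity. Evidence comes from a single product, and crowding is an unproven explanation. Extra linker, sonication or fresh beads are unlikely to help.

Remedy: Raise the imager until k_on × c × t is about one. For k_on = 10⁶ M⁻¹ s⁻¹, try 500 pM for half an hour with 100 ms exposures, diluting if spots overlap. Use HILO with astigmatism, since TIRF shows only the underside. Find beads by autofluorescence, separate their clouds with DBSCAN and reject misshapen ones. Link neighboring detections in successive frames into events. Simulate the event totals for a series of site numbers with your imager's kinetics, then assign each bead the number that matches its total.

Verification: A mismatched barcode should produce far fewer events, and half the recording should return the same corrected count. Report the spread of origami-equivalent accessible sites and the fraction of markers indistinguishable from background.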